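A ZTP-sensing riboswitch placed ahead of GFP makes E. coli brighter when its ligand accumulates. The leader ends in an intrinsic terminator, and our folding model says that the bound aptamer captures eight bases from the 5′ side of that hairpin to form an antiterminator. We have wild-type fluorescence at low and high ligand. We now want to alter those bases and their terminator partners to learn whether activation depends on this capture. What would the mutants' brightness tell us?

Start from how the light is produced. Suppose a fraction a of transcripts antiterminate, while the rest escape the terminator with probability r. With cellular background B and fluorescence C from a matched reporter lacking a terminator, the signal is approximately

S = B + (C − B)[a + (1 − a)r].

Flipping a terminator pair, meaning exchanging its two bases across the stem, is intended to drive a toward zero. That guarantees a dim culture only if r stays small. Yet unchanged complementarity, GC content and U-tract do not fix r. As few as four flips at the loop end can raise it, so flipping all eight could abolish antitermination and still give bright cells.

One measurement cannot separate two unknowns. Removing the aptamer, including the antiterminator's upstream strand, sets a to zero. The fluorescence F of that construct then gives

r = (F − B)/(C − B).

Disrupting the U-tract would merely raise r without revealing its earlier value. The procedure follows from this.

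1. List the terminator pairs whose 5′ bases also belong to the antiterminator.
2. Flip one, then two, then three and onward, in separate series from each end. Skip nothing, since a may collapse with r intact only at two or three flips.
3. Make the aptamer deletion for wild type and every mutant, because each has its own r.
4. Measure these alongside the full switches at low and high ligand.
5. Retain mutants whose r is near wild type, relative to replicate scatter and the switching range.

Low S in both conditions with normal r supports the model. High S with high r indicates terminator damage and does not refute it. High S with normal r suggests an unintended fold with upstream RNA. Conclude from the smallest locked-off mutants, checking that both series agree.

The flip counts rest on a single terminator, so let your own values of r set the limit.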